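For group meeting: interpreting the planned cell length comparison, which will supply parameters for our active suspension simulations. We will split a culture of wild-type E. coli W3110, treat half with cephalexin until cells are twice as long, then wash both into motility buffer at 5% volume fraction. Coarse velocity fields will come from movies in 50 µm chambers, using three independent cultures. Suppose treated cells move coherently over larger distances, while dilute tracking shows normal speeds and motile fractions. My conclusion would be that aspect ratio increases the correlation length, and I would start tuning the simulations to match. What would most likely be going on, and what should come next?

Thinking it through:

Longer rods can align more readily and disturb the fluid differently, so an effect of aspect ratio is plausible. Normal speeds and motile fractions argue against altered propulsion, matched volume fraction removes a simple biomass difference, and independent split cultures guard against a peculiar batch. Yet once collective flow develops, its scale can be strongly constrained by chamber height, which is 50 µm in both conditions. Doubling cell length need not enlarge it much.

Cells that are physically attached would also move coherently. Wild-type W3110 can express antigen 43, a surface adhesin that binds to itself and aggregates cells. At 5% volume fraction, collisions are frequent, and elongated cells offer more area for lateral contact. A coarse velocity field would register a moving clump as a patch of correlated swimmers. Dilute tracking would not exclude this, because encounters are rare there and tracking favors single cells. Replication would simply reproduce the adhesion.

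Aggregation enhanced by elongation is therefore the leading suspicion, though the proposed measurements cannot establish it over a true shape effect. Tuning a model of nonadhesive rods now could absorb stickiness into the alignment or hydrodynamic parameters.

Tuning should wait for a repeat of the comparison in a flu deletion strain, which lacks antigen 43, at the same density and chamber height. A small fluorescently labeled fraction in both strains would reveal whether neighbors stay attached or slide past each other. If the longer correlation length persists among freely separating cells, it becomes a reasonable target for the aspect ratio simulations.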